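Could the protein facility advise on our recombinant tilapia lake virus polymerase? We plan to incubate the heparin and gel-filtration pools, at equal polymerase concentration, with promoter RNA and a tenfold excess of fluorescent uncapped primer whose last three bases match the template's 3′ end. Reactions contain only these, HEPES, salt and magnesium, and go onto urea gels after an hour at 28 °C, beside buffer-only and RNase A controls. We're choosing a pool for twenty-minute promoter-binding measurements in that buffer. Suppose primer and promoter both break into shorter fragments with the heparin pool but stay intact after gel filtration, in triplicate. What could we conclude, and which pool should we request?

With no nucleotides in these reactions, the three-base match cannot support primer extension, so shorter fragments point to cleavage. Magnesium-promoted hydrolysis or contaminated common reagents would also affect the buffer-only and gel-filtration reactions, and intact RNA there would exclude both. The RNase A lane shows that your gel can reveal degradation, and triplicates make a single dirty tube unlikely.

Could the polymerase itself be cutting? It is related to influenza polymerase, so an intrinsic endonuclease is worth considering. However, both reactions contain the same amount of polymerase, and only one loses its RNA. The primer is also uncapped and the promoter is being destroyed along with it, which looks much more like general ribonuclease activity than cap snatching. Heparin readily enriches nucleic-acid-binding proteins, including host nucleases, and a subsequent size separation could easily remove them from a large polymerase complex.

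It remains possible that gel filtration removed a cofactor or altered the polymerase, so the result would not prove where the activity comes from. You could conclude that the heparin pool has an RNA-degrading activity that is undetectable after gel filtration, most probably a contaminating nuclease. Identifying it would not change your choice, since cleavage from either source would compromise a binding measurement.

For the cleaner pool, the question is whether this test represents your intended use. It uses the same buffer and lasts three times as long as the measurement. Excess primer might divert a trace nuclease from the promoter, but then the fluorescent primer should show fragments, and it stays intact too. Seeing the promoter itself survive also means you are not relying on a surrogate RNA. Survival does not establish that the polymerase binds well, but your binding measurements will address that directly, and nothing here suggests that the protein has been damaged.

On that outcome, request the gel-filtration pool and proceed with the twenty-minute measurements, without further purification or nuclease testing.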